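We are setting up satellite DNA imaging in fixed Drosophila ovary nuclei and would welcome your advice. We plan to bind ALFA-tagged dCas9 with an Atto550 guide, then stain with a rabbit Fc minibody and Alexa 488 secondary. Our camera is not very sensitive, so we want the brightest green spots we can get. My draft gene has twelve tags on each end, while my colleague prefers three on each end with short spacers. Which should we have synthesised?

Order six tags on each end instead. With your two antibody layers, going from three tags to twelve in total increases brightness almost proportionally, so your colleague's design would deliver only about half as much. Short spacers will not measurably close that gap. Your design goes too far, because twenty-four tags give weaker labelling and higher background, possibly by impairing dCas9.

Separate the copies with five-residue glycine-serine linkers and finish the protein with a histidine tag. After binding, washing, post-fixing and blocking, apply minibody at 1:500 in 1% BSA/PBS for one hour at 37°C in a humid chamber. Give three five-minute PBS washes, then apply secondary at 1:100 for one hour at 37°C. Wash, dehydrate, air-dry and mount with DAPI.

Experience with this design is confined to an abundant plant repeat, and it is not a proven optimum. Try a few fly slides first, titrate both antibodies against a no-guide control, and make sure that the green spots sit on the red ones.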